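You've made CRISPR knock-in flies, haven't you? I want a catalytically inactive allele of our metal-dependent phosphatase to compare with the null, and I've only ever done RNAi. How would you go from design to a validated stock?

I haven't, being an AI, but I'd use scarless editing at the endogenous locus. Choose a conserved metal-binding aspartate whose mutation to asparagine or alanine inactivates a close homologue, and first check that your mutant protein is soluble and inactive. Use a native protein substrate if you know one, since pNPP or peptide assays might miss activity that could still support function in the fly.

Pick a guide cutting within about 10 to 20 bp of the codon, and sequence that region in the injection stock, since polymorphisms can prevent cutting. Clone it into pCFD3. Build a donor with roughly 1 kb arms, your mutation, a silent PAM change and a piggyBac 3xP3-DsRed cassette at a nearby TTAA site. An oligo donor saves cloning, but means screening by PCR.

Have a service inject about 300 nos-Cas9 embryos, with Cas9 on a different chromosome from your gene. Cross survivors individually to balancers, pick offspring with fluorescent eyes, and keep lines from two or three founders. Remove Cas9, then excise the marker with piggyBac transposase before phenotyping, as it can disrupt the gene. Sequence using primers outside both arms, exclude donor backbone integration, and backcross. Allow four to six months.

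Check protein levels by western, because an unstable mutant is just another null. Then compare mutant, null and ideally a wild-type knock-in, each over a deficiency. Matching the null implies catalysis is required, while a milder phenotype suggests noncatalytic functions or residual activity.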